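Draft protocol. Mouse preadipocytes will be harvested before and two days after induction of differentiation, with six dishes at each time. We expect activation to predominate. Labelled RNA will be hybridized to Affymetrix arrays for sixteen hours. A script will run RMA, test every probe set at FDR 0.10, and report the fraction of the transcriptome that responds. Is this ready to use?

Comments. The script passes straight from an automatic correction to a sensitive test, although the biology strains that correction's premise. Making distributions match is safest when gains and losses are comparable. With a surplus of either, some of the adjustment probably lands on values that needed none.

Your activated genes supply the surplus, and stable transcripts may end up offset according to their signal strength. Offsets shared within a time point would overstate the responding fraction, while those that vary between dishes would obscure real responses.

The protocol needs a checkpoint, because RMA does not always finish normalization, and the remaining skew can underlie most of an apparently widespread, modest response. Insert the following ahead of the tests.

1. Make a reference from each probe set's log2 mean, omitting the top and bottom quarters of its values.
2. Inspect M-versus-A plots between times and for each array against that reference. Correct only if the bulk tilts, arches or snakes.
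3. Set controls aside, leaving N rows. In each of four rounds, rank afresh within arrays and discard the (N − 5000)/4 rows with the highest rank variance.
4. Fit each array's lowess curve to the 5,000 survivors, with span 0.25, and subtract its interpolated value from every probe set.
5. Check that the plots flatten and replicate variance falls, and compare corrected and uncorrected lists before quoting a fraction.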